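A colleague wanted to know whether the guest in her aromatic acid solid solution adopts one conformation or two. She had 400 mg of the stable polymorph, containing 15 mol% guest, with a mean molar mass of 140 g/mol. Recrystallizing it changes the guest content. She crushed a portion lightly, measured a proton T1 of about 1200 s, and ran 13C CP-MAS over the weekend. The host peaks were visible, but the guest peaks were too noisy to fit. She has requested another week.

At that T1, a weekend buys fewer than 200 scans, and a week improves signal-to-noise less than twofold. She should shorten T1 by dry ball-milling with anhydrous CuCl2. This can bring it to about 1 s while preserving the polymorph, a roughly thirtyfold sensitivity gain at equal time. The copper need not be crystallized in, probably because spin diffusion carries its effect through the protons.

She should record a powder pattern, keep half the batch, and mill the other 200 mg with 3.1 mg CuCl2 (1.6 mol%) at 30 Hz for 30 minutes, without solvent. A second pattern should show no new phase, amorphous halo or peak shifts. Any change calls for gentler milling of fresh material.

Next she should measure saturation recovery over 0.01–30 s, adding a few much longer delays to catch poorly doped grains, and acquire with a recycle delay of 1.3 × T1.

The recipe rests on one system, so these checks matter. Conformer populations also need independent support, such as refinement of an undoped crystal, because milling could alter them without changing the pattern.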